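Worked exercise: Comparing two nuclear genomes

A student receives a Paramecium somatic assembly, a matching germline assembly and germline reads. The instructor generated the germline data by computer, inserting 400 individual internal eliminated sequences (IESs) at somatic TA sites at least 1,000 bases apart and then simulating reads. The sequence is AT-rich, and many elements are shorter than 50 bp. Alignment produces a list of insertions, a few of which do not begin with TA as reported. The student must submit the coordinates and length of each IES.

Equating one gap with one element goes wrong when two IESs are separated by only a few retained bases. The aligner then merges them, and a filter expecting one deletion rejects both. Here each element was inserted individually, with at least 1,000 bases between sites. That is ample sequence for anchoring, so the ordinary single-deletion filter is appropriate and there is no reason to search for split solutions.

1. Extract each insertion with its flanks and realign it locally to the corresponding somatic region. Whole-genome alignments locate insertions well but may place their edges loosely.
2. List all equivalent placements of the gap. When bases repeat at its edges, a gap can slide without changing the alignment score. This is the likely reason that a few reported insertions do not begin with TA.
3. Choose a placement with a TA at each boundary. Delete the intervening sequence together with one TA, and accept the candidate if the product matches the somatic sequence exactly.
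4. Record the scaffold, the position of the retained TA and the length of the element, counting one TA. Use the same coordinate convention throughout, and note any site with more than one valid placement. Lengths well below about 26 bp would be unusual for Paramecium and deserve a second look.
5. Map the germline reads to the somatic assembly and find positions with an excess of alignment ends, without requiring TA. These should agree with the accepted calls. At any disagreement, inspect coverage, repeats and gap placement, and repeat the local alignment with longer flanks.
6. Compare the total with the 400 elements inserted. If the instructor releases the true coordinates, calculate sensitivity as the number correctly recovered divided by 400, and count false calls separately.

The student can then submit the table with one IES for each accepted insertion.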